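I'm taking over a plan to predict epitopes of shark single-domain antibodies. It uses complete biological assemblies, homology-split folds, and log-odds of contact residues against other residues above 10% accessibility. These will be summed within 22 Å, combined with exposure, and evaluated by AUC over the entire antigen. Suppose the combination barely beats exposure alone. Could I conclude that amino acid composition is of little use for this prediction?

Missing subunits could create false surfaces, but we're using complete assemblies, so I can put that aside.

What limits the conclusion is that a feature is being judged after part of its content has been subtracted. A poor showing then speaks only for the remainder. The discarded part might have been valuable, even alongside another feature meant to cover it.

Our cutoff subtracts most of the compositional contrast between outside and inside, though the evaluation includes both. For ordinary antibodies, that contrast accounts for much of the strength of summed log-odds, and exposure terms fail to bring it all back, probably because they describe a region differently. I can only suspect the same for shark domains. Still, a weak result could lead me to abandon composition without having tried its most useful form.

Before concluding anything, I'll rebuild the table with all non-contact residues as background, including the buried ones. On identical folds I'll compare the sum, exposure and their combination for both tables, refitting the mixing weight each time. I'll calculate AUC per antigen, average within families and pair by family. If filtering is responsible, the full background should do better, and I'll keep it unless the filtered table wins.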